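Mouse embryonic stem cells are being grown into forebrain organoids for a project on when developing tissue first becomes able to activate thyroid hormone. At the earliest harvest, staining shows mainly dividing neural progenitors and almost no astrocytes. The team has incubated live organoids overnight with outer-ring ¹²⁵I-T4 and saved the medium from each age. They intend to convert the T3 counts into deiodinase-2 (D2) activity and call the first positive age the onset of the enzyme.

The earliest organoids are mostly progenitors, which may make T3 without releasing it. Retention is unproven, and its relevance to mouse tissue needs checking with paired medium and sonicate assays.

Released T3 equals synthesis minus retention minus destruction, so an apparent onset could merely mark the start of export. To isolate synthesis, eliminate both subtractions.

Remove retention by sonicating on ice and later extracting the whole reaction. Limit destruction with 10 nM unlabeled T3, which competes for deiodinase-3, and increase it if T2 or reverse T3 appears.

Start with 50–100 µg protein, 1–2 nM T4, and about 100,000 cpm fresh tracer in 200 µL of 0.1 M phosphate, 1 mM EDTA, 0.25 M sucrose, and 20 mM dithiothreitol. Incubate for 1–3 hours at 37°C, add two volumes of cold methanol, centrifuge, and chromatograph.

Only half the converted label remains in T3. Enzyme capacity is therefore 2 × blank-corrected T3 count fraction × pmol T4 ÷ (mg protein × hours), provided formation is linear and consumption is under 20%. Keep T4 constant across ages.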